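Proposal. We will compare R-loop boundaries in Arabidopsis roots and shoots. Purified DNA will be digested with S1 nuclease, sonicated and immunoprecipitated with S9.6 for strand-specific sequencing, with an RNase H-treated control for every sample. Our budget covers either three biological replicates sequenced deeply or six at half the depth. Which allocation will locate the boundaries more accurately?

Review. Most readers will ask whether the antibody captures things other than hybrids, but your RNase H controls will reveal that.

My concern is that every coordinate comes from an enzymatic cut, and every replicate shares the enzyme. If a cutter strays from the edge of the object being measured, it can do so in all the tubes alike. Averaging then increases your confidence in the wrong position.

S1 misplaces R-loop boundaries and enriches known peaks poorly, possibly because it damages the hybrid. No general size for the shift is known, so you cannot subtract it or assume that it cancels between tissues. Neither allocation would make those coordinates accurate.

Please replace S1 with mung bean nuclease before settling the numbers. It digests the displaced strand and cleaves the junctions, yet leaves hybrids recoverable. Schedule an overnight incubation at 37 °C with 5 U per 100 µl, followed by phenol-chloroform extraction. Pilot one sample per tissue beside a restriction-digested library, looking for generally shorter peaks at the same loci and on the same strands. Then subsample the pilot reads to find the depth at which read starts still form clear pileups, and buy as many replicates as that depth allows.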